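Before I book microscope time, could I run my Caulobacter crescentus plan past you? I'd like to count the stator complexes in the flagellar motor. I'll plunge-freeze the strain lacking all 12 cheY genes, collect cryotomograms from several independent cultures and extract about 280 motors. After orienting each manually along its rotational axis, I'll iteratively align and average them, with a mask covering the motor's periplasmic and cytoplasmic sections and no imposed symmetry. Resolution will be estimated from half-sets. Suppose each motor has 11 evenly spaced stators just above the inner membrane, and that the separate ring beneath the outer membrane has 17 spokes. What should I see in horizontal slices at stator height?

Following the motors through your procedure, the physical handling looks fairly benign. Deleting the cheY genes removes switching inputs without removing stators. Blotting and waiting on the grid can change load and energisation, which could affect stator occupancy, but you are supposing that all 11 are present, and vitrification should preserve them.

The step that does more than its intended job is the mask. Orienting each motor along its axis leaves its rotation about that axis undetermined, and the alignment will choose that angle from the strongest features inside the mask. Yours includes both the 11 stators and the 17-spoked ring. Since 11 and 17 share no factor, matching the spokes does not match the stators. Even if the rings had a fixed relationship, the 17 nearly equivalent spoke alignments would spread the stators over 187 positions, about two degrees apart. If their relationship varies between motors, the blurring is just as complete. Imposing no symmetry does not prevent this.

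The stators could win the alignment instead, in which case the spokes would blur. However, their small periplasmic domains lie beside a strong membrane signal, so I would expect an ordered spoked ring to be the likelier guide. With 280 noisy particles and a missing wedge, neither may lock well. Half-sets could still agree nicely on a rotationally smeared structure.

At stator height, you will most likely see a continuous or faintly uneven ring rather than 11 countable spots. The data are still worth collecting. After the global alignment, refine with a soft annular mask around the stators alone, excluding the spokes and C ring, and allow a full search about the axis. Look for an 11-fold peak in the angular power spectrum of independently refined half-sets before applying symmetry, and refine the spoked ring separately.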